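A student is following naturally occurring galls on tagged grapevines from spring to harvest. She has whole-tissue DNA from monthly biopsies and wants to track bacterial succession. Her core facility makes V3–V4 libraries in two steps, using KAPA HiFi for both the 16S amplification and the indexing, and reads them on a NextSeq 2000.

**What should change in the first PCR?**
Standard primers mostly recover chloroplast here. She should end the reverse primer on a conserved bacterial base that differs in chloroplast, which hinders extension without blockers.

**Why is that alone unreliable?**
KAPA HiFi proofreads, removing the mismatch and restoring amplification. From the outset, she needs a phosphorothioate bond joining the final two bases, or non-proofreading Taq.

**What yield can she assume?**
She cannot assume any yet, because findings differ among laboratories. Once a pilot against standard primers confirms suppression, 30–90% bacterial reads is a provisional estimate, with the remainder largely mitochondrial.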